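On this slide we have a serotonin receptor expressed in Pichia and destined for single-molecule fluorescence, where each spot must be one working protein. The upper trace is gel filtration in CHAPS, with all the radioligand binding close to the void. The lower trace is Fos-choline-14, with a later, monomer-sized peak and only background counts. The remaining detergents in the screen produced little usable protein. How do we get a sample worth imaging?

Keep Fos-choline-14 as your working detergent and supplement it with only 0.1% CHAPS. Use 0.25% Fos-choline-14 to dissolve the membranes, spin out the debris, and come down to 0.1% for affinity capture and gel filtration. Stop there, at equal weights. Have your ligand present all the way, and add cholesteryl hemisuccinate at ten percent of the detergent mass.

Why stop there, when the upper trace says that CHAPS is kinder? Look at where that activity elutes. It probably belongs to clumps of receptor and lipid that never fully dissolved. Move toward a mostly CHAPS buffer and you move back toward those clumps. You can get its protection at about a fifth of its critical micelle concentration, because Fos-choline-14 keeps the protein in solution.

Now, we are borrowing from one receptor, MT1, and it is unclear whether the ratio or the absolute CHAPS level matters more. So try several CHAPS levels against constant Fos-choline-14, and take the smallest that leaves binding in the late peak. Then verify by negative stain that those particles are single receptors.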